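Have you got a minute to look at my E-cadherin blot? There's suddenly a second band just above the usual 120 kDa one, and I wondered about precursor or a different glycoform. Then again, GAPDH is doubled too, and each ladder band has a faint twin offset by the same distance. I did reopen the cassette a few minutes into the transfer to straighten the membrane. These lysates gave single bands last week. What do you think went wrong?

The membrane almost certainly shifted when you reopened the cassette. Some protein had already transferred, and the rest landed slightly to one side of it, so you have two prints of the same gel. The ladder gives it away, since neither a precursor nor a glycoform could double your markers and GAPDH by the same distance.

Your lysates should be fine, so rerun them with your usual settings and a little extra care over the sandwich:

- Line up the membrane and roll out bubbles before closing the cassette, laying it down in one go, as protein can start binding on contact.
- Check that the stack is snug, and replace flattened sponges or add filter paper so nothing can slide.
- Once the current is on, leave it closed. A crooked membrane is harmless if it covers your lanes, and you can rotate the image afterwards.
- Look at the ladder and do a quick Ponceau stain before blocking, so you catch any doubling before spending antibody.

I wouldn't quantify this blot or use it in a figure. I'd expect single bands on the repeat, and would only revisit the precursor idea if an upper E-cadherin band, at around 130 to 135 kDa, remained while GAPDH and the ladder were single.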